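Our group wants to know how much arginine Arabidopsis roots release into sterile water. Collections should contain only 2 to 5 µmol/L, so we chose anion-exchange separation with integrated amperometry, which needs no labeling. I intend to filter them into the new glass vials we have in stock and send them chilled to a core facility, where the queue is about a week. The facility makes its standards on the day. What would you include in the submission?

Submit everything in polypropylene, and include pure water held for the full week in both plastic and your stock glass, plus freshly filled counterparts. Ask the facility to report each blank as arginine.

Although glass is usually suspected of adsorption, unwashed vials add a peak where weakly retained arginine appears. A refrigerated week can bring it to 2 or 3 µmol/L, enough to mimic your root release, and same-day standards cannot remove the increase. Support for that figure is limited, so let your blanks decide. Accept a container only if its signal stays below one twentieth of your lowest concentration.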